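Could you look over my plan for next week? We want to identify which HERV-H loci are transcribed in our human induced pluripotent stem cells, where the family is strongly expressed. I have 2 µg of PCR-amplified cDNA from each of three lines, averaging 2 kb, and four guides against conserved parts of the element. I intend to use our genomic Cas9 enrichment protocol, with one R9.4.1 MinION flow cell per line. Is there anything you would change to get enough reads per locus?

Yes. Above all, cap the existing 3′ ends before you cut. Each sample has about 3 pmol of ends (3 × µg ÷ mean kb), fifteen times as many as an equal mass of 30 kb DNA. Dephosphorylation leaves their hydroxyls available, and they probably ligate to the adapter's phosphorylated strand without joining its motor strand. You would likely find most pores tied up with adapter and under a tenth sequencing. Short Fragment Buffer won't wash this away.

I would prepare each line as follows.

1. Combine the 2 µg with 20 U terminal transferase, 0.1 mM ddGTP and 0.25 mM CoCl₂ in 50 µL of transferase buffer. Allow the full two hours at 37 °C.
2. Heat to 75 °C for 20 minutes and recover the cDNA on beads.
3. Treat with heat-labile phosphatase (37 °C, 30 minutes) and inactivate it (80 °C, five minutes).
4. Add 10 pmol of Cas9-guide complex and cut (37 °C, 15 minutes).
5. Remove Cas9 with thermolabile protease (56 °C, 10 minutes), then inactivate (70 °C, 15 minutes), adapting these conditions to your supplier's enzyme. This uncovers the end Cas9 shields and is worth about fourfold in yield by itself.
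6. Add dA tails, ligate adapters and finish with a 0.4× bead cleanup using Short Fragment Buffer.

Run one line before committing the others. Your target and flow cells suit this approach, but it has had little validation, and I wouldn't assume similar performance with a few genes or newer chemistry.

During the opening 30 minutes, you should see hardly any adapter. If plenty remains, revisit step 1. If the pores are mainly vacant, you probably have too little adapted target. Use reads per available pore per minute to compare runs. After alignment, look for reads starting at all four cut sites and heading both ways. A directional ratio around 1.5 is attainable, though it depends on the guide.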